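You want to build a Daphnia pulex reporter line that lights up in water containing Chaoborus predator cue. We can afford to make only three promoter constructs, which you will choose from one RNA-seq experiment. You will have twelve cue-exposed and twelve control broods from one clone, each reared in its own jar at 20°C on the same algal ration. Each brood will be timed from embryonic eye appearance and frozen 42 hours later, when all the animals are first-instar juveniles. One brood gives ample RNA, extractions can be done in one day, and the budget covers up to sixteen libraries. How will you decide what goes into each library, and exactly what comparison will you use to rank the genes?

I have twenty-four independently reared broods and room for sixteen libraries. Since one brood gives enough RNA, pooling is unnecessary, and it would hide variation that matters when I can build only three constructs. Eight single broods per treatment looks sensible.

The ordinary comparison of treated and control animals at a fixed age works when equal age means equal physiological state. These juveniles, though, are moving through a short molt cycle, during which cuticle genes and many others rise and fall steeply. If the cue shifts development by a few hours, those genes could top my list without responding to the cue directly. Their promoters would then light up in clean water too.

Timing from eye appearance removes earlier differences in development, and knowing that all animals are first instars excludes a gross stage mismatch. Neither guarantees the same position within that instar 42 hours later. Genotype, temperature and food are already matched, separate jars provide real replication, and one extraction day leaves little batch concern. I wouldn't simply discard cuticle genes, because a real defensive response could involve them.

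Could better timing solve this? If the cue changes the pace of the instar itself, broods matched on any earlier event could still be at different distances from their next molt. I need their state at the moment of freezing, and the RNA records that. The chitin synthase kkv and the ecdysteroid synthesis gene nvd1 are established premolt markers, low after a molt and high before the next.

Reasoning gives me neither the size nor the direction of any shift. A qPCR on a little of each extract will show both, and the eight spare broods leave room to choose.

I would measure these markers in all twenty-four broods and sequence the eight cue and eight control broods with the most similar levels, one per library. I would then compare cue with control within shared, replicated sub-stages, with a marker score as a covariate, and rank genes by the lower confidence bound on adjusted log fold induction. Before cloning the top three, I would check that each is abundant with cue and low in controls across the marker range. I am fairly confident in that ranking as long as marker levels overlap between treatments, though less sure that isolated promoters will reproduce it.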